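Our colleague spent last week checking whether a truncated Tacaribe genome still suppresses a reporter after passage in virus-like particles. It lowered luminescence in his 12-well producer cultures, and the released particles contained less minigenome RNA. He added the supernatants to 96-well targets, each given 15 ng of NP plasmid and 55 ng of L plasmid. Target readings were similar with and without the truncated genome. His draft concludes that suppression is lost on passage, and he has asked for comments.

Boosting targets with NP and L is customary, but it can make real interference disappear from the readout, probably by supplying the machinery the genomes compete for. His doses are also heavy. Per area, they are roughly six to seven times 25 ng and 100 ng in a 12-well plate.

I recommend repeating the passage with plasmid-free targets as the deciding condition, using nanoluciferase for sensitivity. He should share each 72-hour supernatant between those cells and helper-transfected cells, wait 72 hours, and calculate truncated-genome signal over control signal separately for each. Suppression seen only in plasmid-free cells would overturn his conclusion.

The plasmid-free control must stand clearly above a no-L producer background and weaken on dilution. Should helpers be unavoidable, he needs to scale them by area, titrate them and repeat that dilution test. Whether low doses also mask suppression is untested.

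His RNA measurements already suggest reduced delivery. To claim that competition also continues inside targets, he would need to compare samples at equal minigenome input.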